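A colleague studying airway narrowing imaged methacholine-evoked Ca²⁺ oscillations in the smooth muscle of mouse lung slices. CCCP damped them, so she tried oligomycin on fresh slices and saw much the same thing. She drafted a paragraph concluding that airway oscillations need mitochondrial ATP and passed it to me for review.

The drugs could agree for different reasons, because oligomycin can raise reactive oxygen species (ROS) that themselves suppress oscillations. She should repeat vehicle, oligomycin and CCCP with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, and measure total ROS alongside superoxide. For each drug, she should compare inhibition, 1 − after/before, between antioxidant conditions, using mice as replicates. Relief of oligomycin's effect alone would implicate ROS and undermine a shared ATP explanation. The evidence is mixed, and arterial findings may not transfer to airways, so her slices need their own test.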